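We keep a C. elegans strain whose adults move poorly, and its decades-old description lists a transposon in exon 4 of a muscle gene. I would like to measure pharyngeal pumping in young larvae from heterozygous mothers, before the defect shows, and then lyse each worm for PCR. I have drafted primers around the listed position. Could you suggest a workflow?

Start by amplifying that site from visibly affected homozygous adults, alongside wild type. A strain can have the right phenotype without matching its annotation. If mutants give the normal-sized band, discard the assay, because even a transposon primer cannot make that band disappear. Switch to a confirmed deletion allele, flank its breakpoints, and require two bands from known heterozygotes. In flies, this is why ebony e^11 is safer to genotype than e^1. Evidence across labs is mixed, so let your own worms decide. If you confirm the insertion, use three primers.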